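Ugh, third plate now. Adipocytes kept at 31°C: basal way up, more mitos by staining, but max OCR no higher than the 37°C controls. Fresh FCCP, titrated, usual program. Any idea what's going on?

If the usual program runs at 37°C, my best bet is assay temperature. Warming seems to push cool-adapted adipocytes close to their ceiling, so basal stays high while a gain in maximum is hidden. Run both groups at 31°C and at 37°C, equilibrating for about 90 minutes at assay temperature without CO2 and checking the FCCP dose in each condition. If the adapted cells beat controls on max OCR only at 31°C, that's masking. Until then, report the basal increase and leave capacity and reserve open.

Meanwhile, look at the raw O2 levels from the three plates you already have. Active adipocytes can exhaust the oxygen in the measurement chamber, so both groups hit the same ceiling whatever their capacity. Look for levels falling very low, slopes flattening within a measurement, or incomplete recovery between cycles. If you see that, cut measurements to two minutes, mix for longer and aim for about half the cells, replating partway through differentiation if necessary. The early, linear part of each slope may give you a better estimate from the old runs.

If neither explains it, suspect the oligomycin given before FCCP. Cells with high ATP turnover can become too depleted to activate fuels, especially fatty acids, and then respond poorly to uncoupling. Give some wells medium in place of oligomycin, and take your maximum from those if it's higher.

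Fuel itself comes next. Make sure you have 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, and try 5 mM pyruvate or palmitate-BSA with carnitine. BSA binds FCCP, so those wells need their own titration. You can fit these checks on one plate by comparing two densities, with and without oligomycin and extra fuel.

If the maxima match at 31°C too, it could be real. If oligomycin barely lowers basal OCR, the cells are already largely uncoupled, so check Ucp1 and see whether fatty acid free BSA reduces the leak. A large drop means they're spending their reserve on ATP turnover. Staining doesn't prove extra capacity either, particularly with dyes that depend on membrane potential, so back it up with citrate synthase activity or an OXPHOS blot.

If the peak still won't move, permeabilize the cells and supply ADP with pyruvate/malate or succinate/rotenone. That bypasses cellular fuel delivery and tells you whether the extra mitochondria can actually respire more.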